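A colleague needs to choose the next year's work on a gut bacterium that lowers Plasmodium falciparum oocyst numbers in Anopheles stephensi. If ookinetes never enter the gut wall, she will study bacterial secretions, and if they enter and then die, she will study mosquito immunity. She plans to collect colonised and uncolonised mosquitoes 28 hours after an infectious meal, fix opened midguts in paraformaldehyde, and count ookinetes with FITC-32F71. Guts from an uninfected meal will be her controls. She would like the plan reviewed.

The pairing of 32F71 with paraformaldehyde-fixed sheets stands out, because this antibody fails to reveal ookinetes in that preparation. Even heavily infected guts look empty. She could read blank colonised guts as blocked entry and spend a year on secretions for no good reason. Her uninfected controls would be blank whether or not the stain worked.

The failure is documented for just one protocol and has no settled explanation, so she should test hers. Her susceptible, uncolonised mosquitoes will serve. She should stain some at 28 hours beside the uninfected guts and keep others for oocyst counts on day 10. Ookinetes visible within the epithelium, with clean controls, clear the protocol for use. Empty sheets followed by many oocysts mean it failed, while no signal and no oocysts call for another feed.

Meanwhile, she should collect both groups at several times between 24 and 48 hours, cut whole guts into 2 µm serial sections and stain with Giemsa. She should count each parasite once, separating those inside the epithelium from those yet to enter, and choose her project from those counts.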